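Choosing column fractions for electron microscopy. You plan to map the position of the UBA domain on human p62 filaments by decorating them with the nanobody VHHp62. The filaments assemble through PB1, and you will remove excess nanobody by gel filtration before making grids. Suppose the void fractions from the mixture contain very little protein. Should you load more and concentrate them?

Locate the p62 before scaling up. This nanobody breaks up p62 oligomers even though it binds far from PB1, so concentrating the void recovers only an unrepresentative remainder.

Repeat the run with every fraction saved, alongside untreated p62, nanobody alone and the assembly-defective K7A/D69A mutant. Use gels to exclude cleavage, and check for precipitate. Full-length p62 eluting late, near the mutant, indicates disassembly. If you find that, do not base the filament map on this label. Try another binder, and confirm that it accompanies p62 in the void before preparing grids.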